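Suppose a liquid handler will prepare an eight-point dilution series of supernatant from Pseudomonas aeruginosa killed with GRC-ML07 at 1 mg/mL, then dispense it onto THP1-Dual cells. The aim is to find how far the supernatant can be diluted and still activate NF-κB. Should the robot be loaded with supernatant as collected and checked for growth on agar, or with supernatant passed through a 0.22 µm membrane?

Load the supernatant as collected, with its sterility confirmed on agar. The reason follows from what each well receives.

Let C be the concentration of stimulant and D the total dilution. An unfiltered well receives C/D. If a fraction f gets through the membrane, a filtered well receives fC/D. The filtrate's curve therefore depends only on the product fC, and it cannot distinguish a weak sample from poor passage. For this supernatant, filtration takes a clear NF-κB response down to baseline, so you would get a flat curve from active material.

Omitting the membrane makes f equal to one, however the loss occurs. You must then exclude live bacteria, which would add stimulation of their own. Plate 100 µL on Mueller–Hinton agar overnight at 37 °C and accept only zero colonies.

To see the membrane's effect, hold C constant by filtering part of the same preparation, then plate and dilute it identically. Include buffer and lysin-only series, and confirm monocyte viability. Report the greatest dilution at which the unfiltered series still exceeds those controls.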